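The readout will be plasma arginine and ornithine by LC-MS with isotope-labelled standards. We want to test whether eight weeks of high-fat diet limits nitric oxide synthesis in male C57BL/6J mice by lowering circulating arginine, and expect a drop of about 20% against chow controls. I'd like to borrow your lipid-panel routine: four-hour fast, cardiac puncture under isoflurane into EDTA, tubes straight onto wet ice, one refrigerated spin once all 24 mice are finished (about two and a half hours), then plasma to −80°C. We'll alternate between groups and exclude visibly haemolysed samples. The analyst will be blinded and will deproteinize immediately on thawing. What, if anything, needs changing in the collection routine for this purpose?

I'm borrowing a routine built for lipids, which tolerate waiting, so I need to know whether arginine does too. Fasting and isoflurane may shift amino acids, but both groups get the same treatment, and alternating balances time of day. Labelled standards should handle ion suppression from fattier plasma, though they can't recover arginine lost before they are added.

That leaves up to two and a half hours as whole blood. Arginase converts arginine to ornithine, and excluding haemolysed samples addresses the red-cell source. But liver is very rich in arginase, and eight weeks of high-fat feeding may cause enough hepatocyte injury to leak it into plasma, with no change in colour. Alternating gives both groups the same wait, but not the same amount of enzyme.

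Would ice and EDTA be enough? Cooling slows the reaction perhaps tenfold, and I can't count on EDTA to strip arginase's bound manganese promptly. If arginine is around 100 µM, the whole expected effect is 20 µM. Over an average wait of 75 minutes, that takes only about 0.3 µM per minute of extra consumption. I don't know the activity in these mice, but I can't rule that out.

The result would be lower arginine and higher ornithine in the high-fat group, exactly what I'd expect from real depletion. Ornithine therefore can't tell me whether conversion happened in the mouse or the tube, and deproteinizing on thawing comes too late. Prompt spinning alone would also leave the enzyme in the plasma.

So I'll drop the single batch spin. Each sample gets spun cold within minutes of collection, and a measured plasma aliquot goes straight into protein precipitant containing the labelled standards before freezing at −80°C. The rest of the routine can stay.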